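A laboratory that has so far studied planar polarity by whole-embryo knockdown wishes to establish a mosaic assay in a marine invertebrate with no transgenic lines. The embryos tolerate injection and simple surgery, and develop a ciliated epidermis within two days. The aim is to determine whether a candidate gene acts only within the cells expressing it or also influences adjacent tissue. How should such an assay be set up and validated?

Inject one blastomere at the 8 to 16 cell stage with the established knockdown reagent and a fixable fluorescent dextran, then measure polarity in unlabelled cells bordering the clone. Use tracer alone first to find blastomeres giving epidermal patches, and scale the dose to cell volume.

Stain junctions, basal bodies and a rootlet or basal foot marker to give each cell a direction. Score angles blind against the body axis, inside the clone and in successive rows outside. Analyse each side separately, since non-autonomy is often one-sided. Start with 15 to 20 embryos per condition across three spawnings, using circular statistics with embryos as replicates.

Validation needs four things:

- Control-reagent clones should leave polarity normal.
- A second reagent should reproduce the phenotype, and resistant mRNA should rescue it.
- Knockdown must stay within labelled cells. Check by antibody or a tagged target reporter, and inject after cytoplasmic bridges close.
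- Frizzled or Vang clones should show whether the assay can detect effects on neighbours. Record clone position, since a nearby orienting signal may mask these.

Defects confined to the clone indicate autonomous action, while consistent reorientation outside indicates influence on neighbours. Score near the onset of beating too, because altered flow can itself reorient cilia.

If the reagent spreads, graft labelled knockdown tissue into untreated hosts and vice versa, with equally many control grafts to reveal healing artefacts. Poorly integrated grafts may reorient even distant host cells without any knockdown, possibly through strain. Before scoring polarity, check actin stacks in side view and set aside grafts that protrude, form rosettes or are ringed by elongated cells, reporting how many per condition.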